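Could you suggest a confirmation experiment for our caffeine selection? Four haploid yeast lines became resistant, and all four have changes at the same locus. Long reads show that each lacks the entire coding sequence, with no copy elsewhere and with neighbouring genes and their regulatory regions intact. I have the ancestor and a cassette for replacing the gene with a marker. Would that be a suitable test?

Yes, make the knockout. It can be a misleading substitute when evolved clones carry start losses, early stops or frameshifts, because most of the gene remains and might yield an active product. In those cases a deletion can have the opposite phenotype under selection despite agreeing on related assays, so the exact alleles need rebuilding. Your lines have lost the whole coding sequence. Complete loss is therefore the very change you need to test.

Replace the coding sequence in the ancestor, verify both junctions and the absence of the gene, and keep a few independent transformants. Include a control with the same marker and an intact gene. Spot tenfold dilutions of these strains, the ancestor and the evolved clones on your original caffeine medium and on medium without caffeine.

If the knockouts match the evolved clones, loss of the gene is sufficient for resistance. If they fall short, backcross an evolved clone and sequence separate resistant and sensitive spore pools to look for additional contributing mutations.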